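Dear colleague,

If destroying a Toxoplasma kinase leaves the parasite's gliding unchanged, you might call the kinase dispensable. Yet its fluorescent degradation tag can have spoiled gliding beforehand, probably through bulk, leaving no further drop to see.

Similarly, a ring at a yeast cell's edge suggests that a protein has moved there, but the blue tag mTagBFP2 can produce such rings intermittently, for unknown reasons. The mechanisms may differ, but both observations depend on the label.

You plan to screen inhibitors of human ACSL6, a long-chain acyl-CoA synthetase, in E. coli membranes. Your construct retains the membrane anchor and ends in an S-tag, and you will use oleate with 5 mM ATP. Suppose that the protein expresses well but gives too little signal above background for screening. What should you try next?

Your assay also sees only a labelled protein, and labels can obstruct function without reducing abundance. Like that kinase, your enzyme could start out half disabled or worse, leaving inhibitors little to remove. You might abandon a workable screen.

A short tag on ACSL6's C-terminus can depress activity about tenfold against an N-terminal tag, probably by keeping the catalytic site from closing properly. Other groups' results vary, so test this first. The yeast problem calls for another fluorophore, but yours calls for another position. Build an N-terminal His version with nothing after the last native residue. Grow it, your original and an untagged control separately, and compare background-subtracted rates, normalised with one ACSL6 antibody. If the tag is responsible, activity should rise. Screen with a version that behaves like untagged enzyme.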